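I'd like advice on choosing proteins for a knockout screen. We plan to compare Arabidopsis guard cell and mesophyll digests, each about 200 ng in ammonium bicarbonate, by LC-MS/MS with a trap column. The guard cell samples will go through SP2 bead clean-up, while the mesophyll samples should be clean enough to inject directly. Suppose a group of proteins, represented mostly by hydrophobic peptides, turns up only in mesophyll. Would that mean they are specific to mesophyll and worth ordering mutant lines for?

That pattern would not establish specificity, because your preparation could produce it. Plain SP2 loses identifications from nanogram Arabidopsis digests, and only your guard cells would suffer that loss.

Both cell types need the same handling, with mixed-length polyethylene glycol (PEG) added ahead of the beads. At 0.01–0.1%, it raises identifications and signal above those of directly injected digest. Hydrophobic peptides benefit most, probably through reduced adsorption. Adding it only to the guard cells would therefore create a new imbalance.

Start with a pooled digest divided into 200 ng portions. Prepare a 2% stock in water containing equal parts PEG 200, 400, 600, 3000, 4000 and 8000. Clean 15 µL portions containing 0, 0.01 or 0.1% PEG, leave another set unprocessed, and keep the additive in the final vials identical. Pick the lowest concentration that gives the full rise in identifications and signal without broader peaks.

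Then prepare biological replicates of both cell types that way, and order mutants only for proteins whose difference persists.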